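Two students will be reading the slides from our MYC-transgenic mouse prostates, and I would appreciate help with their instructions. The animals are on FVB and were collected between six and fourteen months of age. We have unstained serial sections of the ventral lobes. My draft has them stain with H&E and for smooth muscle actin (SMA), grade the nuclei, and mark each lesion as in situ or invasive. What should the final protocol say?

Invasion is commonly judged by a lost muscle sheath and worsening nuclei, and both signs are unreliable in these animals. SMA often vanishes around cribriform lesions that are still in situ. Nuclei, meanwhile, are less atypical in the earliest invasive buds than in prostatic intraepithelial neoplasia (PIN).

Put keratin 5 or p63 on a third adjacent section, and accept the stain only when benign glands are positive. Have the students locate SMA-poor borders, examine them for thin basal cells, and apply these rules.

1. Mark PIN for polarized atypical cells with open lumens and a nearly intact basal layer.
2. Mark cribriform PIN for disordered bridging growth with some basal cells and no stromal extension.
3. Mark apparent microinvasion for small nests entering stroma through SMA gaps, noting any basal cells. Prominent nucleoli are unnecessary.
4. Mark unequivocal carcinoma for infiltration with no basal cells on two levels.

Never pool the last two totals. The scheme has no measured error rate, so have both students score practice slides with and without the basal stain before you finalize it.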